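Why might a filter lose its coating just by sitting in water? Membranes built from alternating layers of charged polymer and molybdenum disulfide can shed their fresh film on immersion, probably because it has not made close contact with the support. Brief, mild drying helps it stay. In general, a layer that survives being made may not survive the next liquid it meets.

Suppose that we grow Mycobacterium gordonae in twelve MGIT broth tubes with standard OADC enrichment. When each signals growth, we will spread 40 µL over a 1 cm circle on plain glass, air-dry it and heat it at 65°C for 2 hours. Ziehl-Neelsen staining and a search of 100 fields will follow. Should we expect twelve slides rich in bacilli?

Here too, a fresh deposit must endure liquid before being judged, and anything that lifts will be missing from the result.

| Membrane | Smear |
|---|---|
| Porous support | Glass |
| Fresh coating | Dried cells and broth |
| Storage water | Stains and rinses |
| Peeling mistaken for oxidation | Wash-off mistaken for scant growth |

Expect low counts, and probably some falsely negative slides. The remedies do not match, however. Drying helps the membrane, whereas this smear is already dry and heated, and much of it still washes off despite the albumin in OADC.

What makes that albumin an effective adhesive is UV-C, probably by cross-linking it into a film. After heating, expose the slides uncovered and smear side up for 10 minutes in a crosslinker at about 3.5 mW/cm², or for at least 4 hours under a closed cabinet's germicidal lamp. Look for a circle that remains hazy after staining, and confirm retention by counting bacilli, since medium alone also leaves haze.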